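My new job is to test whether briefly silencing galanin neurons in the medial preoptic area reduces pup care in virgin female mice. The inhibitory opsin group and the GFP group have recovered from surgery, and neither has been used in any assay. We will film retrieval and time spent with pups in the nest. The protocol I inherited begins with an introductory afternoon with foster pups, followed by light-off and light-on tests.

A rushed answer could call these neurons dispensable when that introductory afternoon had simply taught the females to parent. With perifornical Ucn3 activation, one unstimulated first encounter can blunt later suppression. That evidence is thin and concerns another circuit, so I will pilot both orders if numbers allow.

Otherwise, I will keep everyone pup-naive, habituate without pups, and run five-minute tests with light ON, OFF, then ON, a day apart, treating GFP controls identically. I will test the group-by-session interaction, looking for a third-session decline while controls keep improving.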